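A hasty reader takes a network layer that best matches a brain region in two groups of listeners to be the definitive match. But a metric that reweights the network's features can choose a different layer from one that doesn't.

Similarly, a third molar can exceed its predicted size by length and fall below it by area, because area includes width. Measuring more lengths would never show this. Each result is repeatable, yet conditional on its yardstick.

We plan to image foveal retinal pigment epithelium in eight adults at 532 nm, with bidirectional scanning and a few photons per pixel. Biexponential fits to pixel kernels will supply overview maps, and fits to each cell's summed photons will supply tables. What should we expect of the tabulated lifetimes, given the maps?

One dataset is being summarised in two ways, and precision within each cannot guarantee agreement.

| Case | Repeated | Held fixed |
|---|---|---|
| Brain | Listeners | Metric |
| Teeth | Specimens | Size measure |
| Retina | Scans | Photon grouping |

The analogies give no direction. It is a particular finding in dim retinal recordings that pooled fits can give longer mean lifetimes, possibly by capturing the sparse slow tail. The tables may thus seem to describe different tissue.

Not every lab finds this, so calculate paired differences on your own recordings. Because counts and estimator can matter, thin the cell histograms to kernel-level counts, which should shorten lifetimes if that explanation holds, and also try Bayesian fitting. Compare individual cells by fit-free phasor coordinates, as their fitted components remain poorly repeatable.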